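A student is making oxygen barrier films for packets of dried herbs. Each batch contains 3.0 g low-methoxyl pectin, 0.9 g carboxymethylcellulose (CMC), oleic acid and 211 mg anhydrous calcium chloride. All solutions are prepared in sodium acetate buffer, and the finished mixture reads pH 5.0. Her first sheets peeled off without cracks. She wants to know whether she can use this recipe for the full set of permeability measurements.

**Question 1. When can calcium chloride limit a pectin film's oxygen barrier?**

The concern arises in unbuffered mixtures, where chloride can lower the casting pH to about 3.5, the pKa of pectin. Only half the carboxyl groups are then ionized and able to form calcium bridges. Equimolar calcium propionate or acetate brings such mixtures to about pH 4.4–4.8 and can reduce oxygen permeance, probably by allowing more crosslinks.

**Question 2. Does that concern apply to her recipe?**

No. Her solutions are buffered, and the pH is 5.0 with the calcium already present. The ionized fraction is approximately 1/(1 + 10^(pKa − pH)), which gives 97% for pectin and 80% for CMC, whose pKa is about 4.4. Another salt would have almost no pectin left to ionize. She should keep the chloride.

**Question 3. How should she make and measure the full set?**

She should dissolve the pectin in 50 mL buffer at 80 °C and add the oleic acid. The CMC goes into 25 mL at 70 °C, and the two solutions are combined at 75 °C. She then gradually adds the chloride, dissolved in another 25 mL, with vigorous stirring. After 30 minutes at 75 °C, she cools the mixture, confirms its pH, spreads it and dries it at 40 °C for 18 hours.

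She should measure replicate films at the humidity the packets will meet, multiplying each permeance by that film's thickness to obtain permeability. Findings on calcium salts differ among laboratories, and the pH explanation is unproven, so she should use these measurements to check that her own films meet the herbs' needs.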